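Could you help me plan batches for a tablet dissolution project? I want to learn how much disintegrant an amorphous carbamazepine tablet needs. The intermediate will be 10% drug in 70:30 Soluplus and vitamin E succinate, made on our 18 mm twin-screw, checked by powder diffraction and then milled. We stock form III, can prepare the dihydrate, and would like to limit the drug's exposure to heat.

Your disintegrant comparison depends on a crystal-free intermediate, because leftover crystals can alter dissolution too. The main decision is to knead the dihydrate into carrier that has already melted. It then becomes amorphous in about a minute at 60 °C, whereas form III fed that way leaves traces even at 140 °C. Avoid starting with a single blend, since experience at the extruder is that this forfeits the dihydrate's advantage. The following layout works, although it has no matched comparison against a preblend behind it.

1. Stir the drug in water for 48 hours and filter. Dry for 6 hours at 0 °C and 2500 mTorr, then keep it at room temperature and 56% relative humidity.
2. Feed the carrier at the main throat and melt it at 140 °C through two kneading elements.
3. Set the drug port, remaining barrel and die to 60 °C. Expect around seven times the torque of a 140 °C run. If that is too much for your drive, try warmer settings and check the strand again.
4. Fit a 90° kneading element just after the drug port, next to a large-pitch conveying element. Gentler screws leave small crystals.
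5. Deliver the dihydrate from a second feeder at 10% on a dry basis, which is about 11.5 g per 90 g of carrier. Use 6 g/min in total and 200 rpm.
6. Add polarized light microscopy to your checks, because a clean diffraction pattern can hide traces. If you see crystals, strengthen the mixing or reduce the loading and rerun.
7. Measure degradation and residual water, and check that the milled material stays amorphous over your intended holding time.

Once a lot passes, divide it among your disintegrant levels, compress the tablets to matched hardness, and choose the lowest level that meets your dissolution target.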